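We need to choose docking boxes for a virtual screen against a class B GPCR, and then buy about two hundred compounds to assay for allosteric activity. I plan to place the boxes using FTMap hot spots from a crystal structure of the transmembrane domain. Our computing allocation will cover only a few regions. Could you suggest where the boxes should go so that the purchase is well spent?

Box the interior pockets that make the top three in either FTMap or FTSite, run on the seven-helix domain. Requiring the soluble-protein standard of 16 clusters discards a sizeable minority of genuine GPCR allosteric sites, some scoring about ten, and docking cannot find hits in a pocket you never search.

Also pool hot spots less than 5 Å apart throughout the receptor, rerank, and add new top-three pockets, although pooling is untested as a way to discover sites. Leave out the peptide's own site and lipid sites. Dock into the remaining pockets, and assay compounds from each.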